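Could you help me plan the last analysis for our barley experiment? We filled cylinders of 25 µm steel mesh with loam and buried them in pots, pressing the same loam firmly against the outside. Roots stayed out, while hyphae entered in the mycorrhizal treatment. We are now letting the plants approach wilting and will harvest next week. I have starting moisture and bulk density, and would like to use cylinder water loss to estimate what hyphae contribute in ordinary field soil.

Your loam is drying against a fine mesh that water must cross to reach roots. Firm packing does not guarantee lasting contact, and the interface can come to behave like a partial air gap. Controls would then stay artificially wet, and subtracting treatments would credit hyphae with flow that field soil provides unaided.

First, sample moisture outside as well as inside every cylinder at harvest, because colonized pots may be drier overall. Save intact cores from both treatments.

Second, and most importantly, measure what the steel does by itself. Prepare several fungus-free cores, 5 cm deep at your bulk density, half with horizontal mesh midway up. Saturate them and fit tensiometers 1.25 cm above and below that level. Record potentials during evaporation from the top, weighing morning and evening.

Third, look for a greater head difference with mesh at comparable flux and at your pots' moisture. Conductivity follows from K = q/(Δh/Δz − 1), with q half the evaporation volume per area per time, Δh the lower matric head minus the upper, and Δz their spacing in matching units. Near wilting you will exceed tensiometer range, so label those estimates as extrapolated.

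Fourth, use your soil's retention curve to express outside moisture as potential. Take this as the upper reading, and convert the corresponding lower reading from each core type into an expected cylinder water content.

Fifth, set both treatments against both expectations, considering replicate spread and differing distances and drying rates. Confirm that controls fit the mesh value. Colonized cylinders fitting the mesh-free value can be explained by bridging alone, while drier ones suggest an added benefit.

Finally, measure retention and conductivity on the saved cores without mesh, comparing at matched moisture and matched potential. Mesh can mask structural benefits, so the raw difference is no strict ceiling.

The mechanism is inferred from little evidence. Drop the correction if your mesh has no effect throughout the drying range. If you cannot calibrate, report the difference as specific to these cylinders.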